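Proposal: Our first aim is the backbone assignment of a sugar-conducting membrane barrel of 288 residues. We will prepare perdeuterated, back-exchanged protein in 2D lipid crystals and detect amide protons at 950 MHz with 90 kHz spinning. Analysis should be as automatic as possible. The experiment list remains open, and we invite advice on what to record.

Review: Let the number of residues guide you. When many units must be ordered from a narrow range of measured values, some will be indistinguishable unless additional relationships are observed directly. The default six carbon-matching 3D spectra associate carbons only by way of amides, which will often overlap here. That probably accounts for their delivering as little as a quarter of such a sequence despite good resolution, which would leave your aim largely unmet.

Request those six together with one whole extra pair. Start with (H)CANH and quick sensitivity trials. Signal permitting, select (H)COCANH and (H)(CO)CACONH in 4D, considering nonuniform sampling to save time. The two 3D experiments linking successive nitrogens are a reasonable substitute. Sparse evidence suggests about twice the coverage by either route and only modest gains beyond, so allocate the remaining effort to manual checking and extension.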